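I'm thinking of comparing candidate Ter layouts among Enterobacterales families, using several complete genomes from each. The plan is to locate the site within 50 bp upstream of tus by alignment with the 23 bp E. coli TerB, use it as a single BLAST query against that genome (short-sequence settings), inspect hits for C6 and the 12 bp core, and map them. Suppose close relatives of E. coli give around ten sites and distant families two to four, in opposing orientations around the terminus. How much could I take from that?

BLAST responds to sequence resemblance, so the first question is whether lookalikes could produce this pattern without any fork trap. A 5 Mb genome offers about ten million positions across both strands. As a rough estimate, an exact match to C6 plus a 12 bp core would occur by chance about 0.15 times, and a match with one core mismatch about five times, somewhat more for an AT-rich motif. Lax inspection could therefore add sites. Chance hits, however, would be scattered around the chromosome with arbitrary orientations. Apart from the guaranteed self-hit beside tus, they would not repeatedly form opposing groups around the terminus in several genomes per family.

The opposite risk is that genuine sites are missed, making distant families look sparse. That would be serious if E. coli TerB were the query throughout, but each genome is searched with its own tus-linked site, which removes most of the penalty for evolutionary distance. Recovering around ten sites in E. coli relatives also shows that the method tolerates considerable variation within a genome. To turn ten sites into two to four, it would have to miss most of them in the distant families alone, even though all sites in a genome must be recognised by the same Tus. Missing an occasional degenerate site is likely, but losses on that scale are much less so.

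The result would support a real difference in candidate Ter layout, with an extended array in close relatives of E. coli and a simpler opposing arrangement in the distant families. Positions, polarity and consistency within families deserve more weight than exact counts, which should be reported as sites detected under the stated criteria. Searching again with a second recovered site would be an inexpensive way to refine them. Whether each site binds Tus and arrests forks would need experiments, and deciding which layout is ancestral would need a phylogeny.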